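What does it mean when treatment and control agree? Immunologists put equal attractant inside and outside a collagen droplet to abolish the gradient. Cells can drift outward anyway, possibly because collagen adsorbs attractant. Subtract that drift, and a real but weak response to a gradient can disappear.

Researchers studying detachment show their controls a quiet nature film. Watching it alone in a dim room itself increases detachment, which narrows the gap from the group given a deliberate induction. The mechanisms differ, but in both fields agreement can mean that both groups responded.

Keep that possibility in mind here.

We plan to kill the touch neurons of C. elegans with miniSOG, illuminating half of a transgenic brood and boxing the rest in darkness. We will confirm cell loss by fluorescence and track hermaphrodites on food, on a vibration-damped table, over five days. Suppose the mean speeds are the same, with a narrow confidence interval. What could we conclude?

The boxed worms are our uniform droplet and our film audience. They have received part of the intervention, namely the transgene. If that slows them, the comparison understates the neurons' contribution, and calling the cells dispensable would be a mistake. We could say only that illumination added little.

For reasons still unknown, miniSOG in touch neurons can impair crawling without light, so both groups might be defective. Not every laboratory finds this, and you must check your own animals. Keep these undisturbed, fed conditions, and add background-matched noncarriers, lit and dark, and a mec-4 mutant. If dark carriers are slower than noncarriers, the null is inconclusive. If both carrier groups match noncarriers while the mutant is slow, it is informative.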